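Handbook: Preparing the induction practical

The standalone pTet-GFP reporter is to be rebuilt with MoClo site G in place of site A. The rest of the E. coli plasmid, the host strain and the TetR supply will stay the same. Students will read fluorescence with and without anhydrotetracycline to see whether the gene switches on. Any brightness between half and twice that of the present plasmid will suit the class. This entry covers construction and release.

Build this reporter by ordinary assembly. A new four-base scar upstream of a promoter can alter expression more than tenfold, as it does for J23100 and pBAD, and that calls for screened 36-base spacers when levels matter. However, pTet barely changes among sites A, E, F and G. Here it stands alone, only the scar changes, and the class can accept a twofold difference.

1. Prepare the existing pTet part with the site G end. Keep the ribosome binding site, GFP, terminator and backbone as they are, because the expectation of little change applies to swapping the scar alone.
2. Run the standard assembly and transform the usual strain. Add no spacer, since a library screen would cost days without improving the practical.
3. Pick a few colonies and sequence across the junction and reporter. This catches ordinary cloning errors before they reach the students.
4. Grow three cultures each of the new and old plasmids, with and without anhydrotetracycline. Use the class medium and timing, so the readings reflect what students will see. Protect the inducer from light, which degrades it.
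5. Include cells without GFP as a blank, and subtract their signal after accounting for culture density. Cells and medium contribute fluorescence of their own.
6. Confirm that induction is clear and that brightness falls within the accepted range. This is the routine release check for any teaching plasmid, and it speaks only for this construct.
7. Freeze a stock and record the new site on its map, so later users know what they have.

If someone later puts pTet into a multigene circuit, it should receive a screened spacer along with the other promoters, as insulating it improves circuit performance. For this practical, release the verified site G reporter without one.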